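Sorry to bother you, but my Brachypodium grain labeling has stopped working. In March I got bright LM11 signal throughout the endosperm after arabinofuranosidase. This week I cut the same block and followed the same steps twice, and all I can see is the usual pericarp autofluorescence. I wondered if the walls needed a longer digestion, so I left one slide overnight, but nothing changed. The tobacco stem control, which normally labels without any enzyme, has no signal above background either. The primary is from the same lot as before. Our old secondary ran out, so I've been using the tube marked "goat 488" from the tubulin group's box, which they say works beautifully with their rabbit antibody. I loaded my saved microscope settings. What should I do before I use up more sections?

The borrowed secondary is almost certainly the problem. If it detects their rabbit antibody, it's presumably goat anti-rabbit, whereas LM11 is a rat monoclonal. "Goat" only names the animal it was raised in. That also explains the blank tobacco control, which a digestion problem wouldn't.

Check the full label or datasheet, then get an anti-rat 488 that recognizes IgM, LM11's class. Reordering the one you used in March is safest. Test it on tobacco first at your old dilution (or about 1:200 for a different product), alongside a no-primary control. Once that works, return to your March digestion time.

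You can probably rescue this week's slides too, provided they haven't dried out or been permanently mounted. Soak off the coverslips in PBS, wash, reblock, and apply LM11 again followed by the correct secondary. They won't need another digestion. Keep them moist at 4°C until it arrives, and use this week's tobacco slide for the first test so you needn't cut anything.

If tobacco is still blank with the right secondary, try a fresh aliquot of LM11, since even the same lot can deteriorate in storage. A quick look at one of the tubulin group's labeled slides will confirm that your 488 channel is working.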